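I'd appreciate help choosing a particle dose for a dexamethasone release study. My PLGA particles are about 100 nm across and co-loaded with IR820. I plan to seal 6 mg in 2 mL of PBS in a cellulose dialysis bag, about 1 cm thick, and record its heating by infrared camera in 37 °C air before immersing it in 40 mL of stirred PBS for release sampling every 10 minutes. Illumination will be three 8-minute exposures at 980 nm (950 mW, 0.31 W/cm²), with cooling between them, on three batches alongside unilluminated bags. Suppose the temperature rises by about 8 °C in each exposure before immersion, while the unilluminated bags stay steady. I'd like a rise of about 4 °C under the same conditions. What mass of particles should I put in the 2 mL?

Halving the particles to 3 mg would work only if they produce most of the heat. IR820 absorbs mainly around 700–850 nm and weakly at 980 nm, whereas water has an absorption band there and takes up roughly 35–40% of the light over 1 cm. Unilluminated bags cannot reveal that contribution.

As a rough estimate, a bag with a 2 cm² face intercepts 0.6 W, of which water absorbs about 0.23 W. Over eight minutes that is 110 J, enough to warm 2 mL by 13 °C without losses, or around 8–10 °C with cooling to air. Water alone could therefore explain essentially your whole rise.

I don't expect any particle mass to give 4 °C under these conditions, and 3 mg would probably still give close to 8 °C. Choose the mass for your dexamethasone assay, keeping 6 mg if that suits, and reduce the irradiance to about 0.15 W/cm² (roughly 475 mW), adjusting by camera. Illuminate a PBS-only bag to measure what the particles add. If you want dye-driven heating, move to about 808 nm and titrate there. Any illumination after immersion will give a much smaller rise, because the stirred bath removes heat.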